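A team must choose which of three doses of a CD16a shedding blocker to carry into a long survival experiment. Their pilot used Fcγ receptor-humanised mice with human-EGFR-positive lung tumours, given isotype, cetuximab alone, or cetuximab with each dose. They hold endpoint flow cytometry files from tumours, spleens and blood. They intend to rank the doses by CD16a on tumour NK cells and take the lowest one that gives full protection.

Surface CD16a equals receptor supplied, minus receptor internalised, minus receptor shed. Dose ranking should track only the last term. Within tumours the others probably shift too, so an effective combination can lower staining and rank badly. On blood NK cells, cetuximab causes a loss that blockade prevents, so rank there.

Let I, C and D be the mean percentages of CD16a⁺ blood NK cells with isotype, cetuximab and each combination. Rescue is then (D − C)/(I − C). Evidence across models is thin, so confirm that I clearly exceeds C, then choose the lowest dose with rescue near one.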